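Two negative charges in the greasy groove of TRC40, a carrier of membrane proteins, dislodge its ordinary cargo. Certain Golgi proteins stay bound, possibly by charge attraction, and can be wrongly judged to bind elsewhere.

Likewise, a toxic enzyme with a disabled active site can still stop yeast growing when overproduced, probably through leftover activity, so catalysis looks irrelevant. In both cases, "dead" holds only under some conditions.

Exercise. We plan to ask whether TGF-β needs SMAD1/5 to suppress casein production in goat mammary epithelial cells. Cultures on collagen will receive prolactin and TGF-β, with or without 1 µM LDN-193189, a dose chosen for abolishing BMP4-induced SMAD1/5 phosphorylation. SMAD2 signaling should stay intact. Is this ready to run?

Solution. A block verified with one input is being trusted with another, where surviving activity could make a necessary component look dispensable. The inhibited receptor, ACVR1, corresponds to the mutants, and TGF-β to the awkward cargo or overproduction. Continued casein suppression could falsely acquit SMAD1/5.

In human and mouse mammary lines, this dose only partly reduces TGF-β-induced phospho-SMAD1/5, possibly because inhibited ACVR1 still presents SMAD1/5 to the TGF-β receptor, TGFBR1. Adding 0.125–0.25 µM SB-431542 removes the rest while largely sparing phospho-SMAD2. For goats this is only a suspicion, so first blot both signals at the peak, probably near one hour. If a remainder appears, titrate SB-431542 alongside LDN-193189, seeking the lowest dose that restores baseline phospho-SMAD1/5 and preserves phospho-SMAD2.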